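A brain imager would naturally assume that, once frames spoiled by movement are deleted, average motion in the remainder describes a scan's quality. But that average omits the worst movements, and estimated connections between brain regions can still depend on how many frames each person lost.

Food microbiologists identifying bacteria by one gene may likewise delete reads from a related gene that amplifies alongside it. Some species yield mostly the related gene, so they appear much scarcer than they are.

The shared logic is that an uneven discard distorts comparisons among what remains.

**Worked case**

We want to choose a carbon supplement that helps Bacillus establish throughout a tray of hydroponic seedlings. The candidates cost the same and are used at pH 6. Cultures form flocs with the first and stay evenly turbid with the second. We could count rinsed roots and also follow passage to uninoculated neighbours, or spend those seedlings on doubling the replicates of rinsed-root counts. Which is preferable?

Both designs rinse away material, and the treatments probably differ in how much. Detached biofilm is the counterpart of the deleted frames and reads. If the first supplement produces thick, loose growth on roots, it will be undervalued, and more replicates will only make the biased estimate more precise. Unlike reads, the lost cells cannot be added back afterwards.

Take the first design, because rinse-resistant counts can miss strong colonization by flocculating Bacillus. Limit rinsing to two slow dips, even if flocs persist, and compare before-and-after photographs of spare roots. For each supplement, shake six colonized seedlings with one sterile neighbour apiece in fresh medium for 48 hours, then plate the neighbours. If the assays disagree and shedding is heavy, let passage to neighbours weigh more.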